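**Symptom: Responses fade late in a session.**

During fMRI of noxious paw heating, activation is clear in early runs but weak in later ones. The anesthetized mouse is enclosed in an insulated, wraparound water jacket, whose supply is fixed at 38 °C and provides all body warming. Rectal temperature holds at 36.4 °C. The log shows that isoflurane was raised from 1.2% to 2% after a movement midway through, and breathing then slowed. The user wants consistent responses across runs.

Bring the isoflurane back toward the validated maintenance level, while confirming that the mouse stays adequately anesthetized. Deeper anesthesia depresses evoked neural activity and alters its vascular response. The dose increase and slower breathing make this the leading explanation.

Warming deserves suspicion when a small heated floor is driven ever hotter to support an otherwise exposed mouse. Skin contact can then reach a painful 44–47 °C with core temperature normal. Here the supply is fixed at 38 °C, and the jacket cannot be hotter than its water. That is below the 40–42 °C at which heat nociceptors start firing, so leave the jacket alone and continue with the routine checks.

1. Lower the dose in small steps within the approved range, watching breathing and signs of arousal. Confirm the delivered concentration with a gas analyzer if one is available.
2. Wait until respiration and heart rate have settled near their earlier values. Check oxygen saturation and, where possible, carbon dioxide, because hypoventilation also changes BOLD signals.
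3. Address the original movement. Inspect the head holder and nose cone, and make sure that the paw has not shifted off the thermode.
4. Repeat an early run with identical stimulus timing and the same temperature at the skin. Recovery supports anesthetic depth as the cause.
5. If the response remains weak, inspect the paw for injury and allow longer intervals, since repeated heating can fatigue nociceptors. Compare temporal signal-to-noise ratios between early and late images to check for scanner instability.
6. Flag the runs acquired at 2% and analyze them separately. Dose and elapsed time changed together, so those runs alone cannot demonstrate habituation.

For later sessions, define an acceptable anesthetic and respiratory range beforehand, log every adjustment, and pause acquisition after any change until physiology is steady. Counterbalance stimulus order so that any remaining drift does not favor one condition.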